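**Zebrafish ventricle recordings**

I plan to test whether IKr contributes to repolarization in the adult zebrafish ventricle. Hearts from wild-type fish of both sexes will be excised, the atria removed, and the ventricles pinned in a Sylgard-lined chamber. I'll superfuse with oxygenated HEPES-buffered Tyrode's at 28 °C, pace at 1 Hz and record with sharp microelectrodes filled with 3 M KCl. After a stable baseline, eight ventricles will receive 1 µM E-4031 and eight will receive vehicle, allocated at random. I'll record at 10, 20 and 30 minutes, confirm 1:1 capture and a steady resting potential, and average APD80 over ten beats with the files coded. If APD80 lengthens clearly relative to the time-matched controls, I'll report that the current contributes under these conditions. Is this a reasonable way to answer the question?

The inference rests on E-4031 blocking the intended current in this species, so we should look there first. Zebrafish ventricular IKr flows mainly through a channel encoded by a different member of the erg family than in humans, but the drug-binding cavity is well conserved. At 1 µM we expect substantial block with good selectivity. The drug needs channels to open, which pacing provides, and thirty minutes should allow it to reach the surface cells we impale. Incomplete block would only understate the contribution.

Rate is our next concern, since action potential duration depends on cycle length. If the drug slowed a spontaneously beating heart, we could mistake that slowing for a direct effect on repolarization. Removing the atria and pacing at 1 Hz addresses this. Residual pacemaker tissue could compete, or a very long action potential could make the ventricle miss stimuli, but confirming 1:1 capture catches both. The rate is slow for a zebrafish at 28 °C and may enlarge the drug effect, which is acceptable for a claim limited to these conditions.

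Could the preparation drift enough to fool us? Excised tissue can run down, and contraction can loosen a sharp electrode, distorting APD80. However, the small ventricle is superfused with oxygenated solution, the resting potential check flags poor impalements, and the time-matched vehicle group experiences the same ageing. Potassium chloride leakage from a fine tip should be slight and common to both groups.

We might also wonder whether calcium currents or other potassium currents help set the duration. They do, but our question is only whether IKr contributes, and clear lengthening under selective block answers that without requiring it to act alone.

I see little risk of a misleading positive result, so we should go ahead as planned. If APD80 lengthens clearly against vehicle with capture and resting potential maintained, I am confident we can report that IKr contributes to ventricular repolarization under these conditions.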